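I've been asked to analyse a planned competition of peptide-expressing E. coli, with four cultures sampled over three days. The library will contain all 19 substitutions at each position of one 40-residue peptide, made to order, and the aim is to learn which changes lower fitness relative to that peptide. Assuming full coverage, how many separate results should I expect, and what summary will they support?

These entries will be extremely alike, and likeness can mean that a table holds fewer independent observations than rows. That causes trouble when the rows are supposed to be separate draws from a wider population. In a random peptide library, one clone's mutant descendants can masquerade as many discoveries and distort the hit rate.

My entries, however, are deliberately chosen substitutions, and I am making no claim about random peptides. The differences between relatives are exactly what we want. Grouping by similarity would merge the entire experiment into one family.

I should expect 40 × 19 = 760 results. I'll estimate each variant's fitness against the parent, take its uncertainty from the replicate cultures, and report a map of the substitutions with the fraction of the 760 that are detectably harmful.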